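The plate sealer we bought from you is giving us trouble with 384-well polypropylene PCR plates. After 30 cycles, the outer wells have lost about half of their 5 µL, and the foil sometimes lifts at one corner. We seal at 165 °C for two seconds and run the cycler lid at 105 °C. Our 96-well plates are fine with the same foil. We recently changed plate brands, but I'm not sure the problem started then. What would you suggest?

The lifting corner and edge losses point to an incomplete seal, most likely because the new plates have a different height, rim shape or flatness. Your 96-well results suggest the foil and heater are working, and 105 °C is a normal lid setting. I'd check these in order:

1. Check the plate support. The plate should sit level in the 384-well adapter without rocking or flexing. Seal an empty plate and peel it, looking for a complete, even ring around every well. Faint outer rings mean poor contact or too little heat. Also confirm that the new plates have raised rims and are rated for heat sealing.
2. Increase the sealing time and temperature. Try 170 °C for three seconds, then 175 °C if needed, staying within the foil's rated range. Let the sealer warm up fully, and back off if the rims flatten. A second press with the plate rotated 180 degrees often fixes a weak corner.
3. Look for warping during cycling. If the rings are complete but the plate comes out bowed, switch to a rigid plate with a polycarbonate frame and polypropylene wells, since all-polypropylene plates expand and strain the outer seals.
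4. Check the cycler's lid pressure. Tighten it if adjustable, or add a compression pad if the cycler allows one, because a shorter plate may not be clamped firmly.

The quickest comparison is to fill old and new plates with 5 µL of dyed water per well, seal at your current settings and cycle both. Spin them down and compare the edge and center wells. If only the new brand fails, adjust the settings or switch back. Meanwhile, keep samples out of the outer two rows and columns.

If both brands show a weak imprint at the same corner of the sealer, however the plate is turned, the platen may need leveling. Send us the serial number and photos of the peeled foil so we can look into it.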